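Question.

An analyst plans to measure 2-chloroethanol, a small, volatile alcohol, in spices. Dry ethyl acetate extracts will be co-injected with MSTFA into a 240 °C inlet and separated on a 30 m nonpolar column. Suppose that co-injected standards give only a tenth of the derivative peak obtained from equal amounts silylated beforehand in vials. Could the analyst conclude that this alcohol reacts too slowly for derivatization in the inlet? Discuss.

Model answer. The method would be judged at one forceful setting, with nothing milder for comparison. Useful output often rises with drive and then falls as a competing process takes over. Polymer coatings on implants are an example: very short chains can prevent scarring, whereas unrestrained growth can worsen it, probably by roughening the surface.

Here the drive is heat, and the likely competitor is escape of MSTFA, which boils near 130 °C. A small peak could reflect brief contact with the reagent, so the analyst might abandon a workable method.

The conclusion is therefore premature. Chloropropanols can respond best near 100 °C, although even then their apparent yields are below half. Findings differ among laboratories, and for 2-chloroethanol the effect is only a suspicion. To settle it, inject four replicates each at 60, 80, 100, 130 and 240 °C, and divide the areas by that of the vial reference. A maximum at a lower temperature would implicate the original setting. If the inlet is programmable, also test a 2 °C/s ramp from 60 to 250 °C with 120 seconds splitless, which can improve chloropropanol yields further.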